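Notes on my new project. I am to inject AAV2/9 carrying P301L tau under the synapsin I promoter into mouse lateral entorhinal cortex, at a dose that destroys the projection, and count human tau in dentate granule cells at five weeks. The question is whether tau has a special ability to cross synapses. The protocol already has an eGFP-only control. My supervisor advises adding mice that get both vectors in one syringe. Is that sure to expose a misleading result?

Without those mice, I would see tau in scattered granule cells, see eGFP confined to the pathway, and credit tau with the difference. But my control would have intact axons. When tau destroys this projection, co-injected eGFP turns up in granule cells too, although a higher dose of eGFP alone stays put.

So yes, the extra group works. In this very preparation it reveals that a harmless protein also appears downstream. It won't tell me how. My best guess is that dying terminals release vector, which transduces granule cells, but uptake of leaked protein is possible too. I need the group in either case.

I'll give it 2 billion particles of each vector and keep the 3 billion eGFP-only group to check for damage from injection and vector. At five weeks I'll score both proteins, entorhinal survival and terminal loss, searching enough sections to catch sparse cells.

If granule cells are green in the co-injected mice, I'll write that target neurons contain tau, and I won't count them as tau-specific propagation.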